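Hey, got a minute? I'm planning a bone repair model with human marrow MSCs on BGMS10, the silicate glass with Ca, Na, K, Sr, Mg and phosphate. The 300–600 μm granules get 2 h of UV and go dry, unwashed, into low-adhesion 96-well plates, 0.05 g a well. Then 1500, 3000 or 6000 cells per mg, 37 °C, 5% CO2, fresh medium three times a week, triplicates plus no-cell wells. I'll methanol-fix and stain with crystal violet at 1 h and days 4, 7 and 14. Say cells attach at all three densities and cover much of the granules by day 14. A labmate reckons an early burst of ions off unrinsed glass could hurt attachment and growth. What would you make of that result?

Bioactive glass swaps its sodium, potassium and alkaline earth ions for protons as soon as it gets wet, which raises the pH. That exchange is fastest on fresh surfaces, and 50 mg is a lot of glass for one small well, so I see why your labmate asks. But BGMS10 is low in alkali and reacts more gently than 45S5, your medium is CO2-buffered, and each feed removes released ions.

For the burst to spoil the model, it would have to stop cells sticking or kill off those that did. You'd then see sparse staining at 1 h or losses by day 4 that never recovered. Attachment at all three densities and broad coverage by day 14 tell you that any early stress was tolerable, and your no-cell wells will show how much violet belongs to the glass itself.

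I'd conclude that the unwashed granules support MSC attachment and colonisation under your conditions. I'd keep the preparation as it is and take forward the lowest density that gives even coverage.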